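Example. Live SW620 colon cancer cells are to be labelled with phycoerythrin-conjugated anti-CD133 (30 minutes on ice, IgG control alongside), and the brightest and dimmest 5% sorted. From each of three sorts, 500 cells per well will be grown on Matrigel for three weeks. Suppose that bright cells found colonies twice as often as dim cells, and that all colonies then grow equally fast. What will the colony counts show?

The sort separates live cells by how much antibody binds their surface. Dim cells could still contain CD133 internally, or carry a form whose epitope is missing or masked. That would matter to a claim that they lack the protein, or that CD133 causes colony formation. It cannot alter this comparison, however, because the twofold difference is stipulated for the bright and dim cells as sorted.

Counting could compress the difference if neighbouring colonies merged more often in the fuller wells. Erasing a twofold difference would require extensive overlap, which is unlikely when 500 cells are well dispersed in a reasonably sized well and only a fraction found colonies. Equal growth rates also mean that colonies from both fractions should reach countable size together, so neither is preferentially missed at three weeks.

The bright wells should therefore contain about twice as many colonies as the dim wells across the three sorts, with similar colony sizes. For illustration, founding efficiencies of 20% and 10% would give about 100 and 50 colonies. Strong surface CD133 staining enriches for colony-forming cells, although dim cells also form colonies.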